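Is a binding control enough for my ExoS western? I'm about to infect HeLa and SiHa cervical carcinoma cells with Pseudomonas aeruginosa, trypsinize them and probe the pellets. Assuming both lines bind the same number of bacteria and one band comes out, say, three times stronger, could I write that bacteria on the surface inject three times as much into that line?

Count internal and external bacteria separately first. Staining outside bacteria, then fixing, permeabilizing and staining all bacteria in another color will do. Trypsin spares internalized bacteria too, and equally binding lines can differ several-fold in both uptake and protected ExoS. That's known for rat MTC and MTLn3, so check your pair. Whether the internal bacteria actually provide the extra signal remains unsettled. Say "injected" only if they're essentially absent from both lines and binding and viability match. Otherwise, write "protected, cell-associated ExoS," show the counts, and make no claim about route.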